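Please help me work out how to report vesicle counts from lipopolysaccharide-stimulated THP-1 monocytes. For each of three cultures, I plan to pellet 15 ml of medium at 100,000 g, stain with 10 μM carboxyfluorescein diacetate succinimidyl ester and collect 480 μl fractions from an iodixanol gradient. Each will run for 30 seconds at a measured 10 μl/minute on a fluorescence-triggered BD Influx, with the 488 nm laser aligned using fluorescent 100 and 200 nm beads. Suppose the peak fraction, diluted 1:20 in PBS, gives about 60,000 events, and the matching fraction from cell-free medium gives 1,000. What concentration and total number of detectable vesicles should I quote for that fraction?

A 30-second run at 10 μl/minute samples 5 μl. Subtracting the blank, assuming it was diluted identically, leaves 59,000 events, or 11,800 per μl of diluted sample. Whether that can be scaled up depends mainly on whether particles were counted singly and whether the events came from the cells.

The first possible limit is coincidence or electronic saturation. The event rate is 2,000 per second, so events arrive on average 500 μs apart, while each occupies the laser and electronics for roughly 5 to 10 μs at most. Overlap therefore affects around 1 to 2% of events, and the rate would need to be several times higher to matter. Dim vesicles could in principle swarm and trigger together, but an illuminated volume of roughly 1 to 10 pl holds only about 0.01 to 0.1 detectable particles, so this would require a very large hidden excess. A 1:40 dilution giving half the count at unchanged brightness would confirm single-particle detection.

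The second concern is fluorescence from unbound dye or medium components. The gradient separates vesicles from most free dye and labelled protein, and the matching blank, processed the same way, contributes only 1,000 events against 60,000. Even doubling that background would change the answer by less than 2%.

The direct calculation therefore holds. Multiplying 11,800 per μl by 20 gives 236,000 per μl, so the figures to quote are about 2.4 × 10⁸ detectable vesicles per ml of undiluted fraction and about 1.1 × 10⁸ in the 480 μl fraction. These should be described as background-subtracted, CFSE-positive vesicles above the stated fluorescence threshold, recovered in the peak fraction from 15 ml of medium. The alignment beads do not define a vesicle size cutoff.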